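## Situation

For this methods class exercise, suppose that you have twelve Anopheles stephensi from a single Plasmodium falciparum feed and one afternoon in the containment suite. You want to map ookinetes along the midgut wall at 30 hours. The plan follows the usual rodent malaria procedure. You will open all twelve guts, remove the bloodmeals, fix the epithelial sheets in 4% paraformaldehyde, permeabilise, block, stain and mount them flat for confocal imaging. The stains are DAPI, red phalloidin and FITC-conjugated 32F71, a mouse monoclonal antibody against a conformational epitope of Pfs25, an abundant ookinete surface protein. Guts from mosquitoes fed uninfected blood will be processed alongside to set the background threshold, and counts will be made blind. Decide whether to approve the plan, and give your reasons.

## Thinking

Your plan borrows a rodent malaria procedure, so I first need to ask what changes with the parasite. Timing is one candidate, but 30 hours falls within the usual period of midgut invasion for P. falciparum. Parasite numbers are often much lower, which may make the map sparse, though it gives no reason to change the staining. Gut autofluorescence is reasonably covered by your uninfected controls and blind counts.

The antibody also changes. The rodent procedure works because its antibodies still recognise their targets after fixation, and that property does not transfer with the protocol. Yours needs a folded epitope on Pfs25. From background knowledge, this protein has disulphide-bonded domains, and fluorescent antibodies against it are commonly used on live parasites from bloodmeals. Paraformaldehyde leaves disulphides intact and spares many conformational epitopes, but it modifies and crosslinks side chains, so it could destroy this one. I do not know that it does for 32F71. Abundance would offer little protection, because every copy would receive the same treatment.

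Would you notice that failure? Uninfected guts should be dark whether or not the antibody works, while DAPI and phalloidin would still look fine. You could finish with twelve blank sheets, unable to distinguish a poor infection from a lost epitope, and with no unfixed material left.

Staining everything live would avoid that risk, but antibody would not reach ookinetes inside intact cells, biasing your map. It is better to find out whether fixation is a problem, and the bloodmeals you were going to discard should contain Pfs25-positive parasites for a quick test.

I would not approve fixing all twelve untested. Open two first, pool their bloodmeals, and stain half unfixed and half after your exact fixation and permeabilisation, which should take an hour or two. If both show bright parasites, proceed as planned. If only the unfixed half does, or the test is uninformative, stain the remaining sheets before washing and fixing them, and describe the result as a map of antibody-accessible ookinetes.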